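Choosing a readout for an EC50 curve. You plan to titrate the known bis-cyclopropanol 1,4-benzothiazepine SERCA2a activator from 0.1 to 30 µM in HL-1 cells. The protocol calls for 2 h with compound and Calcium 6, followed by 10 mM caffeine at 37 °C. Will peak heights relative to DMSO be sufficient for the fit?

Peak heights are sufficient here. They miss part of the response when a compound also extends the signal, as CDN1163 does with increasing dose in this assay. Your activator belongs to a series that raises the peak while half-decay remains at a few seconds up to 50 µM, and your highest dose lies within that range.

Subtract each well's baseline from its peak, divide by the mean of the same quantity in 0.1% DMSO wells, and fit the ratios against log concentration as planned.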